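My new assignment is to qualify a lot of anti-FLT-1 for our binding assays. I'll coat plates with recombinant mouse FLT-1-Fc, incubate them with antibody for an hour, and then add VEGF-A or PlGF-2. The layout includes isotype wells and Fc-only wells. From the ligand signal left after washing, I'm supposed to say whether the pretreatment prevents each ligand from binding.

These reagents make me think of the preloading problem. When ligand goes onto mouse FLT-1-Fc first, AF471 lowers the retained VEGF-A signal but not the PlGF-2 signal. If I were using the antibody to empty occupied receptor and reveal a bound pool, I'd have to test displacement for each ligand.

But my antibody goes onto empty receptor, and prevention of binding is all I'm being asked about. An ordinary blocking assay measures exactly that.

So I'll titrate antibody and isotype across the same range in replicate wells, then add each ligand separately at a fixed concentration that reads in the linear range. The Fc-only wells get the same blocking buffer and additions, and I'll subtract their signal from the matching receptor wells. Once I've seen that the isotype wells give a clear receptor-dependent signal, I'll calculate percent inhibition as 100 × (1 − corrected antibody signal/corrected isotype signal).

I'll run the layout as it stands and report one blocking curve for each ligand, with the order of addition stated.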